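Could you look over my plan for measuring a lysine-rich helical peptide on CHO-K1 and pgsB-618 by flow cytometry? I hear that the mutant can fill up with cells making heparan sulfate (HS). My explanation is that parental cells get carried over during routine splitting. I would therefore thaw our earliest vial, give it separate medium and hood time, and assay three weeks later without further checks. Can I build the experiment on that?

Going back to an early vial and handling it separately is most people's first move, but it cannot remove positive cells already in the vial. Contamination is one possible source. A nonclonal origin or a later genetic change is also possible, and separate bottles would prevent neither. The takeover is known from one stock, so yours may be clean, but three weeks is enough for a positive minority to dominate and hide most of your peptide's glycosaminoglycan dependence.

Base the plan on detection, which works whatever the source.

1. Harvest both lines at the assay passage and let them recover from trypsin for an hour.
2. Run an anti-HS stain on the cytometer, with viability and secondary-only controls.
3. Accept the peptide comparison when CHO-K1 is positive and the mutant is negative throughout.
4. Replace a mixed stock with a verified one, or seed 0.5–1 cell per well, screen about twenty confirmed single colonies, and bank negative and positive clones for the assay.

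Keep your separate bottles, but let the stain decide whether the control is usable.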